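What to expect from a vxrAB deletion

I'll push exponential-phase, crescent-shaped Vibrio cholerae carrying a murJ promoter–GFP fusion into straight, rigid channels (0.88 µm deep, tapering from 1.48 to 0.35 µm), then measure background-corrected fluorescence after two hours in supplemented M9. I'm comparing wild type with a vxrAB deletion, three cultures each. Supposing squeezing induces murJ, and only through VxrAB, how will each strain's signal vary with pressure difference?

Your signal reflects mature GFP accumulated over two hours, so it responds to anything that changes promoter activity, dilution by growth or cell geometry.

One alternative stimulus is straightening, since you are forcing curved cells into straight channels. To explain a trend, bending stress would have to keep growing with pressure difference. However, a gently curved cell is largely straightened once the walls grip it, and it cannot get straighter as it advances, whereas squeezing keeps increasing. Bending should therefore mostly add an offset and is unlikely to dominate the slope. A straight crvA mutant would test this if you needed to separate the two.

Deformation or slower growth could also alter brightness without induction. The fixed channel depth limits optical differences, and these effects should be modest. If squeezing induced nothing, you would see similarly flat or weakly drifting signals in both strains, so the deletion is a useful check, provided its signal is above background.

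On your assumption, expect wild-type fluorescence to rise with pressure difference, with considerable scatter between cells and possibly a plateau at high loads. The deletion should stay roughly flat at a basal, probably lower, level. Compare the slopes rather than absolute brightness.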